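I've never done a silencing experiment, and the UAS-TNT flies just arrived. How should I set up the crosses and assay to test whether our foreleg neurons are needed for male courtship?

Cross your driver to UAS-TNT and compare the sons' courtship with that of controls in single pairs.

1. Cross about ten UAS-TNT virgins to five driver males at 25°C, reversing this if the driver is X-linked. Also cross each parent to your background strain and, if available, the driver to inactive TNT.
2. Collect males within hours of eclosion, selecting against balancers. House them singly for four to seven days on a 12:12 light cycle.
3. Aspirate each male, without anesthesia, into a chamber about 10 mm wide with a wild-type virgin. Film for ten minutes in the first hours after lights-on, at 25°C and about 50% humidity.
4. Test about 30 males per genotype over at least three days, interleaving genotypes. Include trials under dim red light, since vision can mask a foreleg sensory defect.
5. Score blind for latency, copulation and courtship index, the fraction of time spent courting before mating. Use Kruskal-Wallis and Dunn's tests on the index, requiring a difference from every control.

Check walking and image the driver with GFP, because expression in the brain or nerve cord could also explain a defect. If TNT males are sick, restrict expression to adults with temperature-sensitive GAL80. If they court normally, try Kir2.1 before ruling the neurons out, as TNT spares electrical synapses.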